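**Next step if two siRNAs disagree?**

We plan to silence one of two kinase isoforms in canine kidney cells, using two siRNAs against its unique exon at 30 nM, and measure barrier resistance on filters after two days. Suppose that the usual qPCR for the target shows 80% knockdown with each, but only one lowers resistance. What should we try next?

**Best answer**

Poor delivery is the usual suspect, but equal knockdown would dispose of that.

You would be calling two treatments equivalent after checking just one member of a linked pair. Cells can respond to a disturbance beyond its immediate target, so treatments that agree on one member may differ on the other.

Your unmeasured member is the second isoform. In mammary cells, an isoform-specific siRNA often pushes its sibling up or down, depending on the siRNA and usually by less than the target. The cause is unsettled, and in kidney cells it is only a suspicion, but you could be discarding a real effect of isoform balance as an artefact.

Expand to four siRNAs, tested separately. For each, measure both isoforms and a shared region against a non-targeting control in three independent transfections. Knock down the sibling too. Then compare resistance with target level, sibling level and their ratio. Credit the target most confidently if resistance falls whichever way the sibling moves, and sibling knockdown behaves differently. Otherwise, keep both sibling shifts and off-target effects as explanations.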